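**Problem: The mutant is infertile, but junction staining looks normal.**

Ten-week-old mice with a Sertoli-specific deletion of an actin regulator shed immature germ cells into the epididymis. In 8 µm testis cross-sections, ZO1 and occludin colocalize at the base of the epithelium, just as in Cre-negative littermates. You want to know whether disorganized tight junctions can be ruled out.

Cross-sections show the junctional mesh edge-on, where intact strands and scattered fragments can look alike. Basal colocalization therefore cannot exclude even gross disruption.

**Remedy:** Stain whole-mount seminiferous tubules for ZO1 and take confocal stacks from the surface through the junctional layer. Project only the near wall, because the far wall can mask gaps. In several regions per mouse, check whether the signal forms continuous cell borders or isolated pieces. Trust breaks only if littermate tubules prepared alongside show a connected mesh. Until then, report basal localization alone.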